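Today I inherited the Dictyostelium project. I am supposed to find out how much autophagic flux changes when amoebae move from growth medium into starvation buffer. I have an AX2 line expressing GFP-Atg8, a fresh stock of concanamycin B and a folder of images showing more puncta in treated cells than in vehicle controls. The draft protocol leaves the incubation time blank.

I could fill that blank with whichever time gives lots of puncta in healthy cells, but I would not know what the puncta were. The drug might drive the reporter into aggregates or onto other membranes. Good viability, neutral lysosomes and a linear rise would not rule that out. I need cells that cannot make autophagosomes to tell me when to stop.

First I will put the same reporter into a matched atg1 knockout. Both strains will get drug or vehicle, in medium and buffer, for 30, 60, 90 and 120 minutes. I will aim for about 200 cells per group and time across three independent experiments, tracking viability because the knockout starves badly. Parallel cells loaded overnight with FITC-dextran and TRITC-dextran will show neutralization as their compartments turn yellow.

For every strain, condition and time, I will calculate Δ as mean puncta with drug minus mean puncta with vehicle. That keeps the knockout's existing aggregates from misleading me.

The decisive step is setting the limits. My minimum is when lysosomes are impaired and wild-type Δ is reproducibly positive. My maximum is when knockout Δ leaves zero, or sooner if counts saturate or cells decline. I will take one time between them for both conditions, even with a partial block. At that exact time, the confidence interval for knockout Δ must exclude effects that would change my answer. If there is no gap, I will change the dose or drug.

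For each experiment I will report log2(drug mean/vehicle mean), Δ and both means, since a higher baseline shrinks the ratio. Then I will check the result with an EDTA-free protease inhibitor cocktail, timed by the same procedure.

These will be relative fluxes. They depend on the knockout really lacking autophagy, and they cannot tell me whether concanamycin itself induces genuine autophagy.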